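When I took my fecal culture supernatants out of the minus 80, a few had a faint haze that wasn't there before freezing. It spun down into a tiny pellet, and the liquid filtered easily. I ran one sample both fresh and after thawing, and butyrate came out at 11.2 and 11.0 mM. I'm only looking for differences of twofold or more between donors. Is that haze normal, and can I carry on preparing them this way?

Yes, that haze is normal, and you can carry on as you are. Freezing concentrates salts and shifts the pH in the liquid that freezes last, so a little protein or mineral phosphate often comes out of solution. Some tubes show it and others don't because their composition differs. Short-chain fatty acids are very soluble at these concentrations and stay in the liquid.

Your own check supports that. The gap between 11.2 and 11.0 mM is about 2%, which is within ordinary analytical variation and far below the twofold differences you're looking for. It's only one sample, but with a tiny pellet and easy filtration, I wouldn't spend time on further validation.

Keep the routine the same for every tube, hazy or clear. Thaw with the cap on and vortex once all the ice has gone, because a freshly thawed tube can be more concentrated at the bottom than at the top. Then spin and filter as you have been. If you want a fixed setting, 10 minutes at about 13,000 g and 4 °C followed by a 0.2 µm filter is plenty. Keep the vials capped and cool, especially once acidified, since the free acids are volatile, and freeze a spare aliquot of future samples so that reruns are easy.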